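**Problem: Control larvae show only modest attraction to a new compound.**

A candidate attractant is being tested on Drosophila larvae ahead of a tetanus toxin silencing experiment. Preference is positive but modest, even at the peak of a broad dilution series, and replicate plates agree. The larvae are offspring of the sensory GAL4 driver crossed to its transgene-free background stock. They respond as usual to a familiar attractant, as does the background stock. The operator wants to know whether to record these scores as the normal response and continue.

**Action:** Record the scores as normal attraction for this background, and continue with the dose at the peak of the curve.

A modest control score needs a second look when the controls express inactive tetanus toxin (IMPTV). That protein cannot cleave synaptobrevin, yet animals expressing it can respond at a level between non-expressing and silenced animals, which makes a good attractant look poor. These larvae inherited no toxin construct from either parent, so that explanation cannot apply. There is nothing to adjust and no need to repeat the series.

For each plate, calculate preference as (time on stimulus − time on control)/total time. Report the mean and confidence interval at each dose, counting plates as replicates. It is fair to describe the compound as modestly attractive under these conditions. Do not push the concentration far upward to get a larger score, because very high doses can make even neutral compounds attractive. When the silencing experiment begins, keep a non-expressing group running beside the active and inactive toxin groups.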